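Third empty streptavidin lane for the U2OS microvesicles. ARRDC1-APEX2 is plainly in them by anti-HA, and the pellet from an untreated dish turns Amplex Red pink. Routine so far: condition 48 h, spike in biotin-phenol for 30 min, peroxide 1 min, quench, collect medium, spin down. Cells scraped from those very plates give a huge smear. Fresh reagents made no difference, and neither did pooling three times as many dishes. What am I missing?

My best bet is that you're labelling at the wrong stage. Adding reagents to the dish can label cells strongly yet leave vesicles blank, even with the fusion inside. Nearly all the vesicles you collect left the cells before the pulse, and the freshly labelled cell proteins have no time to bud. The released vesicles have to label in bulk medium, where dilution, serum or pyruvate may work against the reaction, though the exact cause is uncertain. Pooling dishes or concentrating afterwards doesn't improve those conditions.

Your pink pellet suggests the enzyme is active, so isolate first, from untreated medium. Pellet and wash the vesicles, cover the undisturbed pellet with 50 to 100 µL PBS containing 500 µM biotin-phenol for 30 minutes at 37°C, then add 1 mM peroxide for one minute. Resuspending in that volume may work too. Quench and blot directly, avoiding losses from another spin.

Split the prep before pelleting into no peroxide, intact vesicles and vesicles with 0.1% Triton, and run your cell lysate alongside.

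- If intact vesicles label above the no-peroxide control, you're there. Just wash out free biotin-phenol before any pulldown.
- If only the Triton sample labels, substrate access is limiting. Try 2.5 mM biotin-phenol or a longer incubation, keeping detergent for diagnosis because it loses spatial information.
- If neither labels, there may be too little active enzyme, as Amplex Red is very sensitive. Compare against vesicles from untransfected cells, and try a few micromolar hemin during production.

The fallback is ARRDC1-TurboID with 50 µM biotin during conditioning, which labels cargo as it's packaged.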